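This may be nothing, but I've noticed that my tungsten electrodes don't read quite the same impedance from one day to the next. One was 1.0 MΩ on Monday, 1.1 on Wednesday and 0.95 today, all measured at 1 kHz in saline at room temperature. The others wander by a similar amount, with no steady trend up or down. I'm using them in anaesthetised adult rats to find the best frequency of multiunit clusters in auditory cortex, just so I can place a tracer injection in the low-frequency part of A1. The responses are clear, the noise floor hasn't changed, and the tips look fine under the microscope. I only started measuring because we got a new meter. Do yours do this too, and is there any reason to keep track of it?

That much wander is normal for tungsten electrodes, and there's no need to track it. Your readings are within about 10% of 1 MΩ, with no trend. Impedance at 1 kHz depends mostly on the tiny exposed tip, so small changes in its oxide layer, traces of protein, immersion depth and time in the saline all move the number a little. None of that will alter the best frequency of a multiunit cluster, and your clear responses and steady noise floor are better evidence of a healthy electrode than the meter is.

The meter is useful for a quick check of a new electrode, or of one that has started misbehaving. In those cases, I'd read it this way:

1. A fall to half the usual value or less suggests cracked insulation or a damaged tip. You would typically see smaller spikes and more background hash, and I'd replace the electrode.
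2. A rise to double or more usually means dried tissue on the tip or a poor connection. Check the clip, soak the tip in enzymatic cleaner, rinse and measure again, and replace it if it stays high.
3. A sudden change in every electrode points to the meter, its battery or the reference wire in the bath.

When you do measure, dip the tip to about the same depth and give it a minute to settle. Rinse it in distilled water after each experiment, before anything dries on, and carry on mapping as you are.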